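Dear student,

Imaging the Golgi, the cell's dispatch centre, is meant to reveal which sorting factors proteins need in order to leave. Yet disabling one may barely slow departure, because cargo escapes through tubules instead. Blocking those tubules exposes the defect.

Similarly, deleting a protein's nuclear import motif can abolish its association with a partner. Adding another import signal restores both, possibly by replacing the motif in binding too, so its binding role is missed. In each case, a stand-in may hide a loss. Now consider your project.

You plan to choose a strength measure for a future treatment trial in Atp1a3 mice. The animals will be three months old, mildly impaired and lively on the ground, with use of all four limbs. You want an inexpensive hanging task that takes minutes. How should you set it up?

Hanging also allows stand-ins, which can keep performance normal despite damage. Grip is your sorting factor, and extra holds on a cage top are your tubules, so you might find no deficit to treat.

Impaired mice can match wild types there, probably by keeping still, hooking their hind paws and curling their tails around bars. Even a large cohort could miss serious weakness. Film and score those habits, and use a single 3 mm rod, about 90 cm long and 60 cm above padding. Unlike a selective block, it also demands coordination, so it won't isolate force. Run three 60-second trials, recording falls, hind paw lifting and travel, and count reaching an end post as success.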